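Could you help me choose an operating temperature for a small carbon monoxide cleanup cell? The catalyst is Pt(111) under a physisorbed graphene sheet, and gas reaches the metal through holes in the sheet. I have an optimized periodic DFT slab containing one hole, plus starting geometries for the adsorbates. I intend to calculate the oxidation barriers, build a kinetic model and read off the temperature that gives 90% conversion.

Your temperature may depend on where the graphene sits laterally, which is unknown and can move a barrier by roughly 0.7 eV. Freezing the sheet hides this and prevents it from lifting. Compute the pathway twice, once with the graphene fully relaxed and once with every sheet atom's x and y fixed at their starting values and z free. Include gas entry and exit through the hole, then solve a separate kinetic model for each set. If the temperatures agree, this choice does not affect your estimate. Otherwise, report the range.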